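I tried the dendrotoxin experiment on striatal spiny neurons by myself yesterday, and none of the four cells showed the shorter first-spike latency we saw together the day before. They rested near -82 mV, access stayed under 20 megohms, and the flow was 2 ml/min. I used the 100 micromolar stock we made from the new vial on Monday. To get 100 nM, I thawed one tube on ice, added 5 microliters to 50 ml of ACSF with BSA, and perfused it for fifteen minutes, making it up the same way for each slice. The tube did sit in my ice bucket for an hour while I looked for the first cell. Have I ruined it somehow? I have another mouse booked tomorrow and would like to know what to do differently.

An hour on ice won't have ruined it. The problem is the dilution: 5 microliters of 100 micromolar stock in 50 ml gives 10 nM, which could easily do little in a slice. It's an easy slip, and your recordings sound healthy.

Tomorrow, add 50 microliters to 50 ml of ACSF with BSA to get 100 nM. To save toxin, 35 microliters in 35 ml covers fifteen minutes at your flow rate. Check today that you have enough aliquots.

Compare latency from the same membrane potential with the same just-suprathreshold step, and use a fresh slice after each application because washout is slow. If two cells still don't respond, try 100 micromolar 4-AP, as shortening then would point to the toxin or its delivery. Keep yesterday's recordings, relabeled as 10 nM.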